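Two failed confirmation tests might seem to rule out Legionella pneumophila in a water sample. But some isolates, for reasons unknown, neither need the nutrient cysteine nor react with the standard antibody beads, so contamination is underestimated.

Plant geneticists risk a similar mistake when seeking small regulatory sequences ahead of genes. Discarding all those sometimes joined to the main protein's code loses real regulators, which splicing can also join. Both screens define their target more narrowly than nature does.

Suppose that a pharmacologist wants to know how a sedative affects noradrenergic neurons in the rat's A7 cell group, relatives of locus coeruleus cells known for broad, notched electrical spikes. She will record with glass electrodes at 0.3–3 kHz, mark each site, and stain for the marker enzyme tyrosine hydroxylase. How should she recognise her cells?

Borrowing the relatives' signature would give her a narrow definition too, with real exceptions rejected unseen. Unnotched cells are her odd isolates, and they are common in A7, so she could miss much of the population's response. Nor does total spike length divide the types cleanly.

Her better clue is peculiar to these spikes: the dip after the peak arrives unusually late for the length of the first phase. She should time both the dip and the preceding zero crossing from spike onset, then divide the former by the latter. Cells above about 1.7, a provisional boundary to check against her own data, are candidates. Those located among stained neurons can be called putatively noradrenergic.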